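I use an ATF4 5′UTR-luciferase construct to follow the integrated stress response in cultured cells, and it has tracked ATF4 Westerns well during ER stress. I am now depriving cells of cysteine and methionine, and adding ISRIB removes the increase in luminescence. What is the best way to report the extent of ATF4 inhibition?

Add a Western under starvation itself. There, the reporter responds weakly and can show total inhibition although ATF4 protein is only partly suppressed, whatever the agreement during ER stress.

Sample both assays simultaneously from fed and deprived cells, with and without ISRIB, including a tunicamycin pair to verify the drug. Work out (S − I)/(S − U) for each, with S deprived, I deprived plus ISRIB, and U fed, provided induction clearly exceeds noise. Give both results, resting protein claims on the Western. The gap has no established size, so yours needs measuring.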